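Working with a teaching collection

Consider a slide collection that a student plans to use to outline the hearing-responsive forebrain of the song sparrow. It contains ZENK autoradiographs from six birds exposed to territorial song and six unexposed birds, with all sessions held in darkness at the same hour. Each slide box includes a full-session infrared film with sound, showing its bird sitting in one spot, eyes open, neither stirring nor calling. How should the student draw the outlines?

Images like these arise because activated neurons in many brain regions transcribe ZENK, so a section records activity from roughly the last half hour of the session. The signal does not reveal what drove that activity. Hearing induces it in auditory areas, while hopping induces it beside the song nuclei, in somatosensory areas and in the cerebellum. When playback makes birds hop, as it can even in darkness, both patterns enter the difference between groups. The map must then be drawn from still birds alone.

In this collection, the films show that exposed and unexposed sparrows alike are awake, silent and still. There is no movement difference to contaminate the comparison, and dropping birds would only reduce precision.

The student should measure background-corrected signal at matching anatomical levels, average the sections within each bird, and compare the two sets of six. Increases are expected in NCM, the caudal mesopallium and fields L1 and L3. All twelve birds should be kept, and the outlines drawn wherever song reliably exceeds silence.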